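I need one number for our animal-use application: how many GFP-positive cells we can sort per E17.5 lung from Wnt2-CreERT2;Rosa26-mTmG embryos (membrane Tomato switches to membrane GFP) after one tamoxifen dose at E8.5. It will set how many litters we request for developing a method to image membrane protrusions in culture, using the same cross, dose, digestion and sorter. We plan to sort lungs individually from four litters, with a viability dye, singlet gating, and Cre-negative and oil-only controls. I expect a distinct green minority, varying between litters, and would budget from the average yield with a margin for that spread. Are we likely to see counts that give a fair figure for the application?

The number I need is the yield of live green cells that this preparation delivers, which may be well below the number present in the lung. Digestion could lose fragile, branched mesenchymal cells, and one tamoxifen pulse will label only part of the lineage. However, the later work uses the same cross, dose, digestion and sorter, so those losses belong in the figure.

The sorter registers green fluorescence in a cell-sized event, so I should consider what else could qualify. Autofluorescence and Tomato spillover will show in the Cre-negative lungs, and tamoxifen-independent recombination in the oil controls. Dead cells and doublets are gated out. Because the GFP is on membranes, torn protrusions could be green and escape the viability dye, but most should fall far below whole cells in scatter. Fragments stuck to unlabelled cells would give fully red, weakly green events, separable from the bright green population.

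Could real cells be missed? Recently switched cells retain Tomato and have little GFP, but nine days of growth allow ample time for GFP to accumulate and Tomato to dilute. The switch is permanent, so cells stay green even if Wnt2 turns off. Wnt2 is active around E8.5 in the mesoderm that supplies the lung, making a distinct minority a reasonable expectation. Cells that retract their protrusions during digestion will still fluoresce.

That leaves variation. Embryonic stage at dosing and tamoxifen exposure are largely shared within a litter, so I have four independent replicates. That gives only a rough estimate of spread, but an application needs a defensible planning figure, and a margin is already included. Sorting lungs individually also shows how many usable embryos each litter provides.

I expect the counts to give a fair figure, and I would go ahead as planned, budgeting from the average yield with the proposed margin.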